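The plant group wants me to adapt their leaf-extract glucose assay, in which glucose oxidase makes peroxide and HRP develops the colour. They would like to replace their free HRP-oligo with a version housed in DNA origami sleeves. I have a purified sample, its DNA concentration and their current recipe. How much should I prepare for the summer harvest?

A mole-for-mole swap could miss badly in either direction. Even with four tethers, open tubes can be about five times less active with o-phenylenediamine and weaker again with tetramethylbenzidine (pH 5, occupancy unknown). Closed, well-occupied cages can boost turnover roughly 9–10-fold (ABTS, pH 7.5). The evidence from different labs is mixed, with no tested explanation, so I need our own number. I will give both forms peroxide directly, using the group's buffer and dye, and measure initial slopes minus blanks. Multiplying the recipe's HRP concentration by the conjugate's rate per mole over the sleeves' rate per mole gives the concentration to prepare for.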